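In bulk short-read RNA-seq, reads that fit several isoforms inflate the variance of transcript counts. Dividing each transcript's counts by its quantification overdispersion restores the usual mean-variance trend, but helps only some tests of differential transcript usage. In simulated mouse data, division brings DEXSeq's gene-level false discovery rate (FDR) under control, barely helps DRIMSeq and worsens satuRn's rankings. Using one input for every tool can therefore add false discoveries. Results differ between labs, so check this in your own setting.

1. Quantify with Salmon using 100 Gibbs resamples per sample. Import with catchSalmon and compute `catch$counts / catch$annotation$Overdispersion`, then filter and normalize.
2. Prefer edgeR on these divided counts, running glmQLFit and then diffSplice (at least edgeR 4.6.0 and limma 3.64.0). This pipeline ranks best and controls FDR, although how much division itself contributes isn't established. The limma version comes close but is slightly liberal for transcripts in larger experiments.
3. If you use DEXSeq, give it divided counts and test genes only. Its transcript-level tests are too liberal with either input.
4. If you use satuRn, keep raw estimated counts. With its recommended empirical P-values, expect few or no discoveries at three to five replicates per group, so an empty result says little.
5. Avoid DRIMSeq, whose FDR is excessive with either input.

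The likely explanation is that division suits negative binomial models but not binomial or multinomial ones, though that link isn't established. Division also changes gene totals and which transcripts survive filtering, which could explain part of DEXSeq's gain and satuRn's loss.

To check, simulate reads, not counts, with known isoform switches and unchanged genes, matching your annotation, variability and replication. Quantify several such datasets with Salmon. Run your tool and edgeR on both inputs, filtered separately and then on one shared transcript list. Reject options with excessive FDR. Take the most powerful remaining one, keeping the documented input if differences are within run-to-run scatter. A gap that vanishes on the shared list points to filtering. One that persists implicates the divided values, without showing why.

This advice holds for simulated two-group comparisons with twofold changes and low biological variability, as in inbred mice or cell lines. It isn't established for variable human cohorts, unannotated transcripts or other quantifiers. Undivided counts remain right for ordinary gene-level differential expression, and are fine when all tested transcripts have overdispersions near 1. For transcript usage, start with edgeR diffSplice on divided counts, and switch if your own check favors another choice.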